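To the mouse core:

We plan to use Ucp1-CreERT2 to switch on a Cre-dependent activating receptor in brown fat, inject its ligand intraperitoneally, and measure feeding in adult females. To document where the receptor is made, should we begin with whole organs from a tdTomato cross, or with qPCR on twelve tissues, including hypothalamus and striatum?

Begin by asking what else your selector might select. A marker validated against a few alternatives can pick up others, whose behaviour is then assigned to the target. Astrocyte-sorting beads, for instance, also retrieve myelin-lineage cells from juvenile brain, probably through a shared antigen, so their RNA passes as astrocytic.

Your ligand could likewise stimulate unlisted cells, and you would attribute their effects to fat. This driver can recombine in a small fraction of choroid plexus cells, although any effect on feeding is unknown. Twelve sensible tissues could easily exclude that site.

Use the cross first, with your intended age, tamoxifen schedule and housing temperature. Survey broadly and section the ventricles with the plexus intact. Then test positive sites for your own activated allele, since reporters may recombine more readily, and name the plexus in your specificity statement.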